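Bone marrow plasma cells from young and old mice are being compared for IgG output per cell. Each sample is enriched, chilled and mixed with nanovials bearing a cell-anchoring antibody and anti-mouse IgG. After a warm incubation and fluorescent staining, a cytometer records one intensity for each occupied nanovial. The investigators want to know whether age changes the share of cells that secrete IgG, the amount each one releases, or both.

Each intensity has two sources: measured IgG = the occupant's output + IgG acquired from the loading mixture. The second term grows with the number and activity of secretors in the tube, so it can mimic an age effect. Ice only reduces it, and washing cannot reverse capture.

It follows that stray IgG must be intercepted before it binds. Give 250,000 washed, cold cells in 50 µL about 1.4 µg of unconjugated anti-mouse IgG in 5 µL, making roughly 25 µg/mL. Only then add them to the nanovials, and load on ice for an hour.

The blocker would also shrink the first term, so remove it before warming with two 1 mL cold rinses on a 20 µm strainer. Because capture sites are finite, that term tracks output only before saturation. Allow about 30 minutes at 37 °C, then stain on ice.

This dose is only a starting point for mouse cells. Check that it dims nanovials holding IgM or IgA cells while sparing the bright population, compared with unblocked loading.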